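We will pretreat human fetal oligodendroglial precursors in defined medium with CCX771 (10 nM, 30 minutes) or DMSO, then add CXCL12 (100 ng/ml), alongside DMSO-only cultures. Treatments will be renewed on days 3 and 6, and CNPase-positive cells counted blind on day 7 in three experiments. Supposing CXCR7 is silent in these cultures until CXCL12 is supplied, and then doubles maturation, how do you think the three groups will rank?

One possibility is that CCX771 changes CNPase expression by itself. With CXCR7 silent at baseline, there is no ongoing signal for it to remove, and substantial off-target toxicity at 10 nM is unlikely. It can recruit arrestin and internalise the receptor, but it would have to reproduce nearly the whole maturation response to erase the difference from CXCL12 alone. A CCX771-only well would check that, though I would not expect it to reorder your groups.

The completeness of the block is less certain. Your CXCL12 is about 12 nM, with a receptor affinity of roughly a nanomolar or better, against 10 nM of a compound with low-nanomolar potency. Simple competition could therefore leave considerable chemokine binding. Pretreatment and receptor internalisation may help the compound, and CXCL12 is likely to decline through uptake and proteolysis over each three-day interval, but I would not assume total inhibition. Receptor binding should not exhaust the compound: a millilitre holds 10 pmol, against roughly 0.002–0.02 pmol of receptor on 100,000 cells, and you renew it twice.

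I expect CXCL12 with DMSO to rank highest, at about twice the baseline CNPase-positive fraction, followed by CCX771 plus CXCL12, with DMSO alone lowest or tied with it. For example, a 15% baseline would become about 30% with CXCL12, and CCX771 would pull that back towards 15%, with no reason to fall below it. Any remaining increase could reflect incomplete blockade and would not by itself implicate another receptor.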